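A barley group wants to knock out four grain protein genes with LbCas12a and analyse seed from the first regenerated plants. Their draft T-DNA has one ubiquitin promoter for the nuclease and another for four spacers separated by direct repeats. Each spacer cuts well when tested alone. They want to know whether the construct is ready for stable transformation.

**1. Is it ready?**

Probably not. Although Cas12a processes arrays, compact ones can leave most stable rice lines incompletely edited, even with their own strong promoter and ribozymes at both ends.

**2. What should they build?**

They should keep the separate Pol II guide cassette and fill it with four tandem hammerhead-crRNA-HDV units. Near-complete biallelic editing in rice takes both the dedicated cassette and ribozymes around every guide.

**3. Will barley behave likewise?**

That is uncertain, and results across laboratories are mixed. They should compare both layouts with identical spacers, counting fully biallelic plants among at least 30 lines each.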